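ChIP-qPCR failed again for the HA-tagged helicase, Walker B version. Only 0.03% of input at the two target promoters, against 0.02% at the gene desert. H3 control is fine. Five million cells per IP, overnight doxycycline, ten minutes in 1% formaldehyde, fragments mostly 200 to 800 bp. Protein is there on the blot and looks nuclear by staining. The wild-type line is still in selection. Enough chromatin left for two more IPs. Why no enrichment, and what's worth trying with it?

My best bet is poor crosslinking, common with helicases, but your leftover chromatin is best spent excluding a failed pull-down, which H3 doesn't test.

1. Use one aliquot for your usual IP and blot input, unbound and eluate for HA after reversing crosslinks. No input signal suggests degradation or loss in the pellet.
2. If the protein stays unbound, use the last aliquot with 2 to 5 µg of another ChIP-validated HA antibody.
3. If pull-down works, make fresh chromatin using 2 mM DSG for 45 minutes before formaldehyde.

The mutant may also sit elsewhere, since it should bind ATP without hydrolysing it and could stall where it loads. Try flanking and gene-body primers on your existing DNA, and run wild type alongside before concluding that it doesn't bind.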